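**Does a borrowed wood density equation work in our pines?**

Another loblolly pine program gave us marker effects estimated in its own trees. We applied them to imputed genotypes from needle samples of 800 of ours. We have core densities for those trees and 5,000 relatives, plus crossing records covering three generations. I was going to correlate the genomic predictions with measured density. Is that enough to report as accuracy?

No, because measured density includes environmental variation. You want the genetic correlation from a bivariate individual-tree REML model using your pedigree and all the cores.

Give density its site and block effects, and give the prediction a mean. Give each an additive tree effect and, crucially, a residual. Estimate the full genetic and residual covariance matrices, since your genotyped trees were also cored. From the genetic matrix G, accuracy is G₁₂/√(G₁₁ × G₂₂).

A residual on a marker total may seem unnecessary. However, stray pollen, mislabeled seedlings and faulty imputation make predictions disagree with crossing records. If a third of their variance is independent noise, forcing it into the tree effect should trim the correlation by about a fifth. Wrong parents can also create a positive residual covariance, which should inflate the estimate if omitted. Those effects are predicted rather than well measured, so compare a run with both terms zeroed.

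Before all this, fit the prediction alone, and check identities, parentage and imputation if its heritability is clearly under one. Publish that heritability alongside accuracy, with standard errors, which may be wide for your dataset.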